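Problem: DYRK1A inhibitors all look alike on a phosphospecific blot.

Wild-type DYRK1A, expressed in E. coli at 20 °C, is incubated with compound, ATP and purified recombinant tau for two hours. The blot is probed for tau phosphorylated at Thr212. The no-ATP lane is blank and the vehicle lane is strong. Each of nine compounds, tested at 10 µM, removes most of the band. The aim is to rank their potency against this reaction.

The likely cause is that a single high dose hides the differences between compounds. Keep the enzyme and run dilution series.

The preparation does become an obstacle when the readout is DYRK1A's own Ser97. That site is phosphorylated once during folding, and mature kinase barely restores it after phosphatase treatment. Such an assay needs Y319E or Y319D expressed at about 6 °C. Here, however, the phosphate goes onto tau, a separate substrate that mature DYRK1A turns over repeatedly. The blank no-ATP lane and strong vehicle lane confirm that the reaction takes place in the tube, so ordinary wild type is the right reagent.

1. Run a time course at several enzyme concentrations. Choose conditions where product accumulates linearly and little of the tau is consumed.
2. Blot dilutions of the vehicle reaction to find a loading and exposure that do not saturate.
3. Prepare about ten threefold dilutions of each compound, starting at 10 µM. Keep DMSO equal in all tubes.
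4. Preincubate kinase and compound for a fixed time, then start the reaction with tau and ATP. Use one ATP concentration throughout, because it affects the apparent potency of competitive inhibitors.
5. Stop with SDS sample buffer and blot for p-Thr212 and total tau. Include vehicle and no-ATP controls on every gel.
6. Correct for loading and calculate relative activity as (compound − no-ATP)/(vehicle − no-ATP).
7. Fit a four-parameter logistic curve, extending the dose range if either plateau is missing. Repeat independently before ranking close values.

If the IC50 values cluster near the enzyme concentration, reduce the enzyme and repeat, since tight binding can also conceal differences. Report the results as inhibition of tau phosphorylation by mature DYRK1A, and state the ATP concentration used.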